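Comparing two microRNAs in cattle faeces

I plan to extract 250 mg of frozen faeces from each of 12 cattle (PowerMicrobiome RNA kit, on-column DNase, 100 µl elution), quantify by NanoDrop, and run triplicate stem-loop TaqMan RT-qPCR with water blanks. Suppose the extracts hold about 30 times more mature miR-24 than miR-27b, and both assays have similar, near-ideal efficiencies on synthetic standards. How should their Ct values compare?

With near-ideal amplification, each cycle doubles the product, so a 30-fold difference in template corresponds to log2(30), or about 4.9 cycles. Because the ratio is specified in the extracts, any unequal recovery from faeces has already happened. Likewise, NanoDrop readings will largely reflect microbial RNA, but a loading error affects both targets equally when they are measured from the same amount of the same extract.

Carried-over genomic DNA is one possible difference between these samples and synthetic standards, and water blanks would not reveal it. To compress the gap by one cycle, it would have to give as much signal as miR-27b itself. That is unlikely. The DNA has been treated with DNase, and stem-loop assays depend on a reverse primer site and part of a probe site supplied by the RT primer, which the genomic locus lacks. A no-RT control would document this, but little or no signal is expected.

The other question is whether differences between the two assays cancel. Matching standard-curve slopes show equal amplification per cycle, but do not guarantee equal reverse transcription yield or fluorescence at threshold. A twofold difference would shift the gap by one cycle, whereas erasing it would take a 30-fold difference, which is implausible for two well-performing assays and would be obvious from the standards. Faecal inhibitors should mostly delay both reactions together, leaving a much smaller effect on their difference.

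The miR-24 Ct should therefore be about five cycles lower than the miR-27b Ct in the same extract, for example 27 against roughly 32, provided both lie within the quantifiable range. A departure of roughly a cycle would be unsurprising, and reading each target against its own synthetic standard curve will correct for a fixed offset between the assays.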